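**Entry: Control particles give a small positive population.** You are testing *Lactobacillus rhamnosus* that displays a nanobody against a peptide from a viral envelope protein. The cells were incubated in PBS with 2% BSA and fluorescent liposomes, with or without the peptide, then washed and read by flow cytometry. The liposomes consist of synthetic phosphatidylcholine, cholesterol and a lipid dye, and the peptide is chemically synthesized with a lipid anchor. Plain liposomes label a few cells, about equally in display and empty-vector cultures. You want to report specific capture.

**Assessment.** Control particles can mislead when they bud from mammalian cells. Even without the envelope protein, such particles carry producer-cell glycoproteins, which probably attach to bacterial lectins. They can then stick more than the test particles do and overstate background, which is the reason for adding methyl-α-D-mannopyranoside to those assays.

Your liposomes were assembled from defined components and carry no glycans. A competing sugar has nothing to displace, so the plain liposomes can serve as an ordinary blank.

**Action.**

1. Keep the PBS and BSA buffer as it is.
2. Confirm that both liposome stocks were used at the same lipid concentration and have similar brightness.
3. Set the positive gate on bacteria without liposomes, and apply it to every tube.
4. For each strain, subtract the percentage labeled by plain liposomes from the percentage labeled by peptide liposomes.
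5. Report all four raw values and both differences.

A clear increase on the display strain, with little or none on the empty-vector strain, indicates capture by the nanobody.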